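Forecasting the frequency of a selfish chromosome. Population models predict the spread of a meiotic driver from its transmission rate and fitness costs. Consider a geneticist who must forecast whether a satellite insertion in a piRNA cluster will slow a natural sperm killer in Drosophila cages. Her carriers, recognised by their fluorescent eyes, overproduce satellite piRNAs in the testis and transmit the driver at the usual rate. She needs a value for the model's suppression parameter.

The natural first move is to set suppression to zero. However, a strong marker promoter within the cluster can mask suppression despite abundant RNAs, and the forecast would inherit that artefact. Although documented for only one construct, this warrants a retest. Excise the marker by Cre-loxP or editing, verify the retained insert by PCR, and estimate suppression from marker-free males against matched parental and marked controls. Support the estimate by increasing the native satellite's RNAs. Kipferl loss provides such support only if replicated sequencing confirms a small RNA increase in those mutant males' testes.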